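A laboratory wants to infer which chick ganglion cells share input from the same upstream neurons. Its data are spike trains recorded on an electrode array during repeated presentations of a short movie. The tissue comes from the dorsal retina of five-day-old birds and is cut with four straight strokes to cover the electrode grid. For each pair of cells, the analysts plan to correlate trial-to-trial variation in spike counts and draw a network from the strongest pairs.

Most people would subtract each cell's average response and correlate the remainders. Consider, however, how the counts arise. Write each as g × r + e, where g is the tissue's responsiveness on that trial, r is the cell's usual response and e is independent of g, with zero mean. Two cells sharing g then have covariance r₁r₂Var(g) + Cov(e₁, e₂). Only the last term reflects the shared input of interest, so g must stay steady.

In chick retina, local injury can start spreading depression. At a few millimetres per minute, this wave soon lowers g across the whole piece, making unrelated cells appear linked. Removing edge channels cannot help, so the triggers must go, and four straight strokes leave four likely ones at the corners.

The preparation follows from this. In high-magnesium Ringer, select tissue that never folded, cut 2–3 mm or less, and round it completely before transfer. Sacrifice grid coverage to exclude a crease, sketch orientation, and trim grip damage smoothly.

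The role of corners is an unquantified observation, so confirm stable flash responses and the absence of a milky front before correlating.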